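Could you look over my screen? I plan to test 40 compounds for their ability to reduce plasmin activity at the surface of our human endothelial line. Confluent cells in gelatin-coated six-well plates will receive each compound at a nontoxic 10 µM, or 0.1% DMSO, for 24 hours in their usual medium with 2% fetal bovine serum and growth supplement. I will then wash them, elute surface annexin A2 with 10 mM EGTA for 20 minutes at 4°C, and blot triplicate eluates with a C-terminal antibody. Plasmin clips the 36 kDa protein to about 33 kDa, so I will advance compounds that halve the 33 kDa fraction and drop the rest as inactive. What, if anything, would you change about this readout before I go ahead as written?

We are treating the 33 kDa fraction as a measure of current plasmin activity, so let's see what else could set it.

Plasmin needs plasminogen, which our serum supplies, but the serum also brings plasmin inhibitors. Surface-bound plasmin is partly protected, so cleavage is plausible, although nothing here shows that it accounts for our band. Other proteases can trim the same exposed N-terminus, including calpain in damaged cells, whose annexin could then bind to healthy neighbours.

Next, the clipped protein has to leave the surface. If much of it predates dosing and turns over slowly, even complete inhibition might not halve it in 24 hours. We would then discard a good compound, and triplicates would only reproduce the mistake.

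Recovery and detection worry me less. The clipped core retains its calcium-dependent membrane binding, so EGTA should release it, and a C-terminal antibody should see both forms. Taking a fraction handles loading differences, the vehicle is controlled, and the dose is nontoxic. Cleavage could continue in the eluate, but cold and prompt denaturation should limit that.

What remains unresolved is whether stopping plasmin can move this band far enough to meet our cutoff. DMSO alone cannot tell us, and a screen with no hits would be uninterpretable.

So I would first run triplicate wells with DMSO, with or without a fully inhibitory dose of aprotinin, using the same medium, 24 hours and elution. If aprotinin lowers the fraction by comfortably more than half, we proceed as written and include it in each batch. If it doesn't, we switch to a fluorogenic plasmin substrate on washed cells supplied with plasminogen.

I expect a detectable band, but I would put no better than even odds on it falling enough, so we shouldn't call anything inactive until that comparison works.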